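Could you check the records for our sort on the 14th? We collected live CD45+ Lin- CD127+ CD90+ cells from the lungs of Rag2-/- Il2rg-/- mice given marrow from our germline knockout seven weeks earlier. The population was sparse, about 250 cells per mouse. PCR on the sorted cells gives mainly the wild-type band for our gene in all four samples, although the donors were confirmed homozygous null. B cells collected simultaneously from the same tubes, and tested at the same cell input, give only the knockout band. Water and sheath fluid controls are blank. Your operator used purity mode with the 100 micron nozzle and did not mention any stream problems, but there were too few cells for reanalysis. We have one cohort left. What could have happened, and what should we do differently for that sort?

I don't have access to the sort records, so ask the facility for the FCS files and sort report. My best bet, though, is that the sort worked and the cells were mostly host-derived. Your recipients are wild type for your gene, and their lungs can retain a few immature Lin- CD127+ ILC-like cells. Not every lab sees these, so check your own colony as in step 2. The hosts cannot make B cells, so those are necessarily donor.

If the sorted cells are mostly host, your knockout may produce very few lung ILCs, which could be the real result. Less likely, host myeloid or CD90+ stromal cells entered through a loose gate or as doublets. The clean B cells and blanks argue against general contamination or a low-input PCR artefact.

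I'd hold the last cohort until you have done the first two steps:

1. Genotype leftover sorted DNA for Rag2 or Il2rg, using locus-specific primers because the knockouts may share a neo cassette. Predominantly mutant alleles would confirm host origin.
2. Run two or three untransplanted hosts, ideally matched for conditioning, and a normal lung through the same digest and panel. Around 250 cells in the hosts would account for your population. Also backgate the original files, looking for high scatter, dim CD45 or events bordering the lineage gate.
3. If donor and host differ at CD45 or CD90, stain both alleles and sort each population separately. Otherwise, add ST2, CD25 and KLRG1, and collect ST2+ CD25+ cells apart from the remainder. Residual host cells lack ST2 and CD25, so that gate should be essentially empty in untransplanted hosts. Keep both fractions, since the knockout could alter those markers.
4. Keep the nozzle and purity mode, tighten singlet gates, and sort directly into lysis buffer, one mouse per tube. Check purity on an abundant population sorted alongside.
5. Measure the donor fraction by allele-specific qPCR or digital PCR, with known mixtures at matching input, and use counting beads to convert it into donor ILCs per lung.

To claim an ILC defect, you need matched recipients of wild-type marrow. If you have none, start them now, ideally with congenic marking, and compare lungs from intact knockouts and littermates meanwhile.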